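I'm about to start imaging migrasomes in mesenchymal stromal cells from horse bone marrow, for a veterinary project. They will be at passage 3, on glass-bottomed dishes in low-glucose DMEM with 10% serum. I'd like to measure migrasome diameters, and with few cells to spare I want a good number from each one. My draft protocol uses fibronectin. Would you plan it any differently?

I would add a second coating before you commit. Human bone marrow MSCs from healthy young adults carry more migrasomes per cell at 24 hours on poly-L-lysine than on fibronectin, laminins, collagen IV or bare glass. The standard choice could therefore cost you migrasomes. Whether horse cells respond the same way is not known, so let a small pilot decide.

Split one culture between glass coated with poly-L-lysine at 5 µg/cm² and glass coated with fibronectin at 5 µg/cm². Fix both at about 24 hours. Resist leaving them longer, since the human cells on fibronectin have fewer per cell by 72 hours.

Stain with fluorescent wheat germ agglutinin and look along the retraction fibres, at their junctions and at their tips. Confirm the swellings with a TSPAN4 antibody that recognises the horse protein, using the fibronectin dish as your reference. Count at least 50 cells per coating and repeat with a separate culture. Make your diameter measurements on poly-L-lysine if it gives more per cell, and otherwise keep your draft protocol.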